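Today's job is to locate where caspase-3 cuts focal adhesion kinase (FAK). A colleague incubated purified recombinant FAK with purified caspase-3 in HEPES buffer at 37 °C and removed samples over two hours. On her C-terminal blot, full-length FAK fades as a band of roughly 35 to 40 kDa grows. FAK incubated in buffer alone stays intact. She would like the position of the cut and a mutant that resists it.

A hasty answer would name an aspartate from the band's apparent size and could pick the wrong one, because gel mobility is too imprecise to separate nearby sites.

Could calling it a fragment also be premature? In cells with DNA damage, it could. They can transcribe FRNK, a roughly 40 kDa protein matching FAK's C-terminus, while losing FAK by another route. There I would ask whether the band appears without its supposed parent. But this tube holds two purified proteins in buffer. Nothing in it can transcribe or translate, so the growing band must come from the FAK she added. The stable buffer control ties the cut to the added enzyme.

I can go straight to mapping. I will scale up the digest, transfer it to PVDF and submit the small band for N-terminal sequencing. Its first residue should follow an aspartate in FAK. I will change that aspartate to alanine and digest mutant and wild type side by side. Loss of that product in the mutant would confirm the site.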